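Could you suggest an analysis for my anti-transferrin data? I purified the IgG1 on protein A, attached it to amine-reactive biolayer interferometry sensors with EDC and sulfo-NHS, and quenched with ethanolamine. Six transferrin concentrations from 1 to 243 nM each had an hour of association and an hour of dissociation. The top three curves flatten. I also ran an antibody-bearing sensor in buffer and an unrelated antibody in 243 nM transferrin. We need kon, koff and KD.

Most people would subtract the buffer sensor and fit all concentrations together, and that is the right choice here.

That subtraction can fail when an antibody is held on protein A or an Fc receptor. Some antibodies leave those surfaces faster after binding antigen, creating a false plateau that a buffer reference cannot correct. You used protein A only for purification. EDC and sulfo-NHS joined your antibody to the sensor covalently, so there is no capture interaction for transferrin to weaken, and you need no release test.

1. Inspect the raw traces for comparable loading and settled baselines. The reference should resemble the other sensors before transferrin is added.
2. Check the unrelated antibody. If it responds appreciably, improve the blocking or buffer and repeat, because nonspecific binding would distort the fit.
3. Align the traces to the end of the baseline and subtract the antibody-bearing buffer sensor to remove shared drift.
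4. Fit a 1:1 model globally. For association, use R(t) = Req[1 − exp(−(kon·C + koff)t)], where C is the transferrin concentration and Req is its equilibrium response. For dissociation, use R(t) = R0·exp(−koff·t), where R0 is the response on transfer to buffer and time restarts at that transfer.
5. Examine the residuals for systematic departures, and make sure dissociation produced a decline clearly larger than the drift. If it did not, record for longer or report only an upper limit for koff.
6. Calculate KD = koff/kon. If enough curves reach equilibrium at concentrations spanning KD, cross-check with Req = Rmax·C/(KD + C), where Rmax is the saturating response. Leave out endpoints that are still climbing.
7. Repeat with fresh dilutions and report the constants with their variation between runs.

If these routine checks pass, you can read your three plateaus as equilibrium.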